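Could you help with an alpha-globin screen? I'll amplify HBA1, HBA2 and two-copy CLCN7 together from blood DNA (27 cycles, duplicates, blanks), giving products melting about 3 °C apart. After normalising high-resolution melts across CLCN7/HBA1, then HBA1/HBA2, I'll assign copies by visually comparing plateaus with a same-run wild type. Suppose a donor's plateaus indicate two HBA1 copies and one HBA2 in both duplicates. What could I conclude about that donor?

Each plateau reflects the share of fluorescence from product that has not yet melted, so it measures a ratio. Could reading it by eye mislead you? With roughly equal signal per copy, losing one HBA2 moves the HBA1/HBA2 plateau from about 50% to 33%, while CLCN7/HBA1 stays unchanged. A normal donor would overlay the wild type in both windows. That gap should comfortably exceed duplicate scatter, so visual reading is adequate, provided similar DNA inputs keep the reactions from saturating by cycle 27.

A variant under an HBA2 primer could give the same signal by silencing one allele's amplification, and duplicates would not expose it. This is much less likely than a common deletion, though worth excluding before counselling.

The donor most likely has three alpha-globin genes and is a silent alpha-plus thalassaemia carrier (−α/αα), with normal or slightly reduced red-cell indices. You cannot name the deletion: −α4.2 removes HBA2, while −α3.7 leaves a hybrid gene that reads as HBA1 with primers targeting the distinguishing 3′ ends. Gap-PCR or MLPA would confirm and type it. Point mutations elsewhere in the remaining genes are not excluded.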